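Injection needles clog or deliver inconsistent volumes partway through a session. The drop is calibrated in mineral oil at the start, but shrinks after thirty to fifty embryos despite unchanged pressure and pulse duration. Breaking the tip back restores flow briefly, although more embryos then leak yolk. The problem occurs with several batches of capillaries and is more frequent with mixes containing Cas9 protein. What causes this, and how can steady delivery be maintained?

The likeliest cause is aggregated Cas9 collecting in the tip. The protein is poorly soluble in low salt, so diluting it in water encourages precipitation. Assemble it with a slight excess of guide in about 300 mM KCl, warm at 37°C for 5 to 10 minutes, and spin at top speed for 5 minutes. Load only from the top of the liquid, and filter the buffer and phenol red beforehand. If clogging continues, try halving the Cas9 concentration.

Next most likely is yolk or cytoplasm being drawn into the tip between pulses, which would explain blockages with other mixes too. Raise the balance pressure until there is a barely visible trace of phenol red leaving the submerged tip, often at around 0.5 psi or less. The mix can also dry at the opening, so keep the tip in medium or oil whenever you pause, including while lining up embryos.

To tell these apart, fire a fresh needle 100 times into oil without touching an embryo. If the drop shrinks, the mix is responsible. If it shrinks only after injecting embryos, suspect backflow or debris, and if it fails after pauses, suspect drying. Should plain buffer also fade in oil, check the holder gasket and tubing for leaks.

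Avoid breaking the tip back repeatedly, because the wider opening both tears the embryo and changes the dose. Try the clear function, or draw the tip gently through the agarose, and change the needle if that fails. An angled opening of about 5 to 10 µm on a moderately short taper usually works well, starting at around 20 to 30 psi and adjusting the pulse duration.

Recheck the drop every 25 to 50 embryos and after any clearing. A 1 nl drop is 124 µm across, and at 100 µm you have already lost about half the dose. Keeping two spare needles loaded in a humid box makes a swap quick enough to save the clutch.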